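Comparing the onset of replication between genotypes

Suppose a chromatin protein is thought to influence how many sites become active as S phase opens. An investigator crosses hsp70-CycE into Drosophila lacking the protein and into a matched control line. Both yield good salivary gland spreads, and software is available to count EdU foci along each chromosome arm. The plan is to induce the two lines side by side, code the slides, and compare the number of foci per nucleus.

Focus counts change as S phase advances, so the comparison requires nuclei of similar stage. This depends chiefly on the induction temperature. A conventional 37 °C treatment eventually labels every nucleus, but starting times differ so widely that stage can mask or mimic a genetic effect. At 35 °C, entry occupies only about 20 minutes. The evidence is qualitative, and the favored explanation is that the milder pulse spares cells an uneven recovery from arrested transcription.

Both lines should therefore receive 35 °C for 30 minutes. Larvae are chosen by their nearness to pupation, since a slowly developing mutant may still be endocycling at the control's age. Glands are removed after 70 to 90 minutes of room-temperature recovery, exposed to 4 µM EdU in PBS for 7 to 10 minutes, and fixed straight away.

Because genotype may shift the schedule, each line needs its own calibration, in ten-minute steps from 60 to 100 minutes, with uninduced controls. Counts are then compared at the first point when nearly all nuclei in each line display early patterns.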